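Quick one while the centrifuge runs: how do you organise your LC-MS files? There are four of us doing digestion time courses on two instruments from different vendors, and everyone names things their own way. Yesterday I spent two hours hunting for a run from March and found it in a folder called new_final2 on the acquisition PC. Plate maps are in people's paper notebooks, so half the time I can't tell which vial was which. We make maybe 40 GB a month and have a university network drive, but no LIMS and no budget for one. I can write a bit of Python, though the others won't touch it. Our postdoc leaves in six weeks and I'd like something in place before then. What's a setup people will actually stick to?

Use one network folder per experiment, named like 20250314_AB_pepsin, containing raw data, results and a plate map. Keep a shared index spreadsheet with one row per experiment.

Make the plate map an Excel template that generates filenames and both vendors' sequence lists from well, peptide, time and replicate. People will use it because it saves typing.

Use your Python to schedule a nightly copy from both PCs that never deletes anything. Leave vendor files intact, and check that IT will back up about 500 GB a year.

Start with the postdoc this week: have them index their important runs and photograph their plate maps, then test whether someone else can find a run unaided. Archive everything else as it is.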